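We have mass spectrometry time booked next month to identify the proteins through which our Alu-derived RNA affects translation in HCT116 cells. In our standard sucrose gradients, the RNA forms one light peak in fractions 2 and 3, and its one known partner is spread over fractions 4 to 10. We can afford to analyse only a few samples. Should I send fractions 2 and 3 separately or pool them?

Hold off, because those fractions may contain RNA that has lost the very proteins you want. First fix cells for 10 minutes at room temperature across 0, 0.5, 1, 2 and 3% formaldehyde, quench, and lyse with sonication, which leaves fixed polysomes detectable. Mild doses can miss ribosome binding. Roughly 2% is plausible, but only your own series can confirm it. Increase the dose until the RNA's share at 40S and heavier stops growing or lysis becomes limiting, and tolerate the wider peaks. Pick fractions from that gradient, then validate candidates without fixation to exclude bystanders.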